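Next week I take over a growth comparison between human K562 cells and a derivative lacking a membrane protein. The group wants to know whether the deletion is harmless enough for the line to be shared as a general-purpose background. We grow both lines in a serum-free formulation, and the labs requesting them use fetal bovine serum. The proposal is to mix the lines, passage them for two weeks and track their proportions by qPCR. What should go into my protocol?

The biggest decision is the medium. A flat trace in our formulation would tell me the deletion is cheap in our formulation, and I'm being asked for more than that. In cultured malaria parasites, exchanging a serum substitute for serum can turn a barely measurable knockout cost into a heavy one. I can't assume that carries over to K562, but a few extra wells will let me check.

1. I'll prepare two media on the same base, one with our serum-free supplement and one with serum at the concentration the other labs use. I'll set aside enough of each lot to finish. I want both arms, since switching entirely to serum could miss a cost in our own medium.
2. I'll grow the parent and knockout apart in each medium until they are dividing steadily.
3. On the same day, I'll seed duplicate 1:1 mixtures in both media, matching the starting density and passaging before any well gets crowded.
4. I'll save cells at seeding and at every passage. The first sample matters because my mixture won't be exactly even.
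5. I'll blend genomic DNA to make standards with 0, 25, 50, 75 and 100% knockout, and use them to convert qPCR signals into the knockout fraction, p.
6. For each well, I'll regress ln[p/(1−p)] on elapsed parental doublings, estimated from parent-only wells in that medium. That keeps faster overall growth from looking like a larger cost. The cost per doubling is the slope with its sign reversed.
7. I'll compare the two costs along with their errors, adding replicates if the errors are too wide to decide.

If both are convincingly near zero, I'll send out the line with a note naming the two media, and do further work serum-free. If they diverge, I'll repeat with a new serum lot and a second knockout clone, then give the receiving labs the cost for each medium.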